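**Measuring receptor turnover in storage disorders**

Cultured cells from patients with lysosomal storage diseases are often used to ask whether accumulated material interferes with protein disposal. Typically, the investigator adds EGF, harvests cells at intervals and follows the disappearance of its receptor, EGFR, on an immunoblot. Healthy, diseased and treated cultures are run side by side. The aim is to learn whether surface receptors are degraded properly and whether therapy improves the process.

A normal EGFR curve establishes that one cargo completes its journey. Other cargo may still stall. Diseased neurons can retain the raft-associated coxsackievirus and adenovirus receptor (CAR) despite normal EGFR loss, and enzyme replacement can correct this. Their progenitors may show no abnormality.

A sound design therefore follows at least two receptors with different entry routes in differentiated cells. For each culture group, expose separate wells to EGF or to recombinant canine adenovirus type 2 fiber knob, a CAR ligand. Begin with 200 ng/mL for 15 minutes at 4°C, followed by ligand-free medium at 37°C. Sample EGFR across 24 hours and CAR across 2 hours, adjusting until controls show clear loss. Percent remaining is 100 times the receptor-to-actin ratio divided by its starting value.

Assess disease and treatment effects for each receptor separately. Persistence of just one indicates a cargo-selective defect, although blots cannot separate failed uptake from failed digestion. The supporting evidence is sparse and comes from mucopolysaccharidosis VII, so test each new disease directly.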